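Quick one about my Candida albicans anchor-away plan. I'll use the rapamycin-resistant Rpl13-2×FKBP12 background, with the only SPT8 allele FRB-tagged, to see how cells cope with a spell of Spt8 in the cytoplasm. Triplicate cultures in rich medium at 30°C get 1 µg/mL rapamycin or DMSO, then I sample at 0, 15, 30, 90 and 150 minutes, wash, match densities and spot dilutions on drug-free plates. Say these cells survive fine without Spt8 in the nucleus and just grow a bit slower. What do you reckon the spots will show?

A spot records how many deposited cells can found colonies and how quickly those colonies grow, so the question is what survives from the treatment to the plate. In the flask, rapamycin joins Spt8-FRB to the ribosomal anchor, and Spt8 accumulates in the cytoplasm. The joined proteins could conceivably be degraded, but this pairing recruits no ubiquitin ligase and normally forms a stable complex. Even complete loss of tethered Spt8 would resemble the nuclear depletion these cells are assumed to tolerate. Harm would require substantial loss of ribosomes, which is implausible because Spt8 is scarce and occupies only a small fraction of the anchors.

Washing removes free rapamycin but leaves much of the tightly bound drug inside the cells, so depletion can persist on the plate. Growth then dilutes that drug among daughters while fresh Spt8 is made. Recovery might take several divisions, out of roughly twenty needed for a visible colony, and those divisions are only slightly slower. Carryover should therefore cost a little colony size at most, without reducing colony number.

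Density matching removes whatever growth deficit arose in the flask. After 150 minutes, only about two doublings, that deficit would be small anyway. Altered cell shape or clumping could change the number of colony-forming units per unit of optical density, but it would take a severalfold change to shift a five- or tenfold dilution series visibly, which is unlikely after such a short, mild treatment.

The rapamycin and DMSO spots should look essentially alike at all five times, growing out to the same dilution, perhaps with slightly smaller treated colonies early in incubation. That would show that cells remain viable after the treatment, although it would not confirm that Spt8 moved. Microscopy can establish relocation, and growth curves or plates containing rapamycin are better suited to revealing the mild slowdown.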